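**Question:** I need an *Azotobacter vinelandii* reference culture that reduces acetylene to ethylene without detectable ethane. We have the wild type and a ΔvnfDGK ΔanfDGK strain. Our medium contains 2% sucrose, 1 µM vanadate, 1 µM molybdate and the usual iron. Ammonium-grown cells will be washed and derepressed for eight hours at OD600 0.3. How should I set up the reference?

**Best answer:** Ammonium repression is the usual worry, but your wash and eight hours cover that.

Whenever a deletion is meant to silence a signal, ask whether some remaining component can generate it instead. Under molybdenum starvation with vanadate, this mutant can equal its parent in both ethylene and ethane fraction, about 0.6%. It piles up NifDK, which plausibly accepts vanadium cofactor, so ethane can appear without either alternative nitrogenase.

That requires molybdenum to be scarce, however, and your 1 µM is ample. NifDK will work as the ordinary molybdenum enzyme.

Use the deletion strain in your medium as it stands, with routine gas standards and a cell-free blank. Expect roughly 14 nmol ethylene/min/mL at OD600 1, and no detectable ethane.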